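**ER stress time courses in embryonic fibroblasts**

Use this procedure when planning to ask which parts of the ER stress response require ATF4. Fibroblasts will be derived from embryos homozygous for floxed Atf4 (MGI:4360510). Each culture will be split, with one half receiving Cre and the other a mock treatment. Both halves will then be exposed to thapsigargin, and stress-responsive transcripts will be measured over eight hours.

Mock-treated cells may already be short of ATF4, which would hide its contribution. Homozygotes from one colony of this line show no detectable induction in injured ganglia without Cre. That finding does not establish what fibroblasts do, so assume a deficit and test them.

1. **Derive cultures from about three homozygous and three wild-type littermate embryos.** Splitting one floxed culture never provides an unmodified reference.
2. **Give thapsigargin or vehicle for about four hours, without Cre.** Unstressed cells make too little ATF4 for a useful comparison.
3. **Verify stress by Xbp1 splicing.** This reports a separate branch of the response. Do not infer working ATF4 from Ddit3, which deficient ganglia still induce.
4. **Blot ATF4 in both genotypes side by side.** Stressed wild-type cells must give an obvious band, or an empty floxed lane is uninterpretable.
5. **Let that comparison set the design.** If the bands agree, verify loss after Cre and start the time course. If the floxed band is reduced or missing, run it using Atf4 knockdown and control knockdown in the wild-type cells.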